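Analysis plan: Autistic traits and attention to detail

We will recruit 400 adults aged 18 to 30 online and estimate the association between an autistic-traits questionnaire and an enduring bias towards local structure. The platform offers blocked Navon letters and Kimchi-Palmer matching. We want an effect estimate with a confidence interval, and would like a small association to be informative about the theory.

Each bias score combines a person's lasting tendency, influences peculiar to that session, and trial noise. Only the first bears on our hypothesis, and a poorly repeatable score could make a real association look negligible.

We will therefore select scores on retest reliability. Split-half could steer us to Navon reaction-time bias, which retests at roughly 0.4 over a week in this population. Single-match reaction-time bias reaches roughly 0.7, despite less agreement between its halves.

Participants will receive 32 free-choice and 32 single-match trials in random order. A 250 ms reference and a 250 ms blank will precede the options, which will remain until response. Preference, which also repeats well, will be the mean of choices coded +1 for global and -1 for local. Single-match bias will be the local minus the global median of correct reaction times.

Conclusions will concern matching, which has little or no positive relation to Navon bias. We will regress each of the two scores on questionnaire total, report 95% intervals, and retain single-match bias even if its split-half is low.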